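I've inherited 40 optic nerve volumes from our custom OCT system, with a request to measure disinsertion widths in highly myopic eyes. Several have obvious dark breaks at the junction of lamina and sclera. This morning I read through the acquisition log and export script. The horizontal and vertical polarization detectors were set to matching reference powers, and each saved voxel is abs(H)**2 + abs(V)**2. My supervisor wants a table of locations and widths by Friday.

My first question is whether I can take darkness at that junction at face value. On a single-channel system I couldn't, because the sclera's birefringence can hide the signal from intact tissue through a whole run of slices. But our script squares each channel's magnitude before adding them. A change in polarization just redistributes signal between H and V, leaving the total alone. These exports are already free of that artifact, and I can get on with measuring.

I'll discard volumes in which the insertion is too faint to see, then follow each break through adjacent B-scans and check it en face. Anything explained by a shadow from a vessel or thick rim tissue comes off the list. For the rest, I'll mark both edges and record the clock hour and width, correcting the lateral scale for axial length because these eyes are long. A colleague can remeasure a subset without seeing my values.

Friday's table will list the accepted breaks as disinsertions, with a sentence describing how the images were formed.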